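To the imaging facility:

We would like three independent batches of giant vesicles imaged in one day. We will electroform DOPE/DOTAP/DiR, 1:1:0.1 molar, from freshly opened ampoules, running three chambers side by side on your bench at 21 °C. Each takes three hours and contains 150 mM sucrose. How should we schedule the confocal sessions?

Reply:

Oxidised stock is the usual threat to replicates, but fresh ampoules take care of that. My concern is that your timetable assumes a heavily labelled material will behave like an unlabelled one. Probes take up room, and enough of one can reorganise its host.

Here, about 5 mol% dye encourages links between neighbouring bilayers from roughly room temperature upward, which probably keeps them from separating. All three chambers would give essentially no usable vesicles, and your bookings would be lost.

Please reserve cooling before microscope time. The complete mixture should be lamellar during swelling, and being fluid doesn't guarantee that. Plasma treatment and extra voltage won't suffice on the bench. Hold each chamber at 3 ± 1 °C for the three hours, using plasma-cleaned slides, and set aside an earlier day to step the amplitude above your DOPC setting in the cold. Book the first session about four hours after swelling starts, which allows for transfer into matched glucose and 30 minutes of settling at 20 °C. The microscope can stay at room temperature.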